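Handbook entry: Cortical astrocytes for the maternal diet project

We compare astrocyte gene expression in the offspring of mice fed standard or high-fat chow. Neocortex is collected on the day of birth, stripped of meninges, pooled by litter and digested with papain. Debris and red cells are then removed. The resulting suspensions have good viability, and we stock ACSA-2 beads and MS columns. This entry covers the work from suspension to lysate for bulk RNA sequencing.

A bulk profile from a magnetic sort combines RNA from every cell the column retained. ACSA-2 beads recognize ATP1B2, which some oligodendroglia probably share with astrocytes. By about four weeks of age, O4-positive cells can make up a third of a forebrain eluate, and they then need removing with anti-O4 beads before astrocyte labelling.

Our tissue is taken at birth, when the neocortex is unmyelinated and O4-positive cells are scarce. Depletion would cost time and cells while removing almost nothing, so select directly.

Use cold PBS with 0.5% BSA, and run all spins at 300 × g for 10 minutes. Amounts cover up to ten million cells and should be checked against the current datasheet.

1. Count and pellet the cells, then block Fc receptors for 10 minutes at 2–8°C. This limits nonspecific antibody binding.
2. Add 10 µL ACSA-2 beads in 100 µL total and refrigerate for 15 minutes. The cold helps keep labelling specific.
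3. Wash, spin and resuspend in 500 µL to remove free beads.
4. Load a rinsed MS column on the magnet and wash three times with 500 µL. This carries away unlabelled cells.
5. Elute off the magnet in 1 mL and repeat on a new column. The second pass clears cells that were merely trapped.
6. Set aside an aliquot for purity and viability staining. Do this for both diets, because a difference in cell composition can look like gene regulation.
7. Pellet and lyse the remainder promptly to preserve the RNA.

When reading the results, remember that abundant astrocyte markers identify only the majority population, and that microglial transcripts may be carry-over. If the project later extends to weaned offspring, stain a pilot eluate for O4 before reusing these steps.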